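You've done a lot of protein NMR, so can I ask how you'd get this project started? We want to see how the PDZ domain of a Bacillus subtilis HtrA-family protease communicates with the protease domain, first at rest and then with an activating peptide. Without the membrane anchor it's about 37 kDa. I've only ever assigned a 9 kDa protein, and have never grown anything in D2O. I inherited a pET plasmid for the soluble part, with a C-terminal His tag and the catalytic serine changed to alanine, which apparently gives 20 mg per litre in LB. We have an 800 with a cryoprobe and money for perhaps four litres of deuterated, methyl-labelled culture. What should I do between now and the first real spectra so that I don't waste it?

I'd first change that alanine back to serine and spend a month on unlabelled protein, establishing the true resting state. Inactive HtrAs often purify with E. coli peptides bound, and the mutation itself may alter assembly and the very PDZ coupling you want to measure, which refolding wouldn't fix. Don't assume a 110 kDa trimer either. Gram-positive HtrA ectodomains can be monomers, which would make your NMR much easier.

Run SEC-MALS on both versions with and without your peptide, and look for passengers by LC-MS of an acid-denatured sample. If they're there, wash with 6 M guanidine on the nickel column and refold, checking that the wild type survives this and responds to your activator. Then find a buffer where 200 µM protein lasts a week at 30 °C, starting with 20 mM phosphate, pH 7, and 100 mM NaCl. Use wild type if it stays intact on a gel. You may need the mutant once activator is added, but first check that its size and nitrogen-15 TROSY spectrum match the wild type's.

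Rehearse expression in ordinary M9, then in 100 mL of D2O medium, adapting cells through 50% and 90%. Use 2 to 3 g/L deuterated glucose. An hour before induction, add labelled ketobutyrate (60 mg/L), ketoisovalerate (100 mg/L) and methionine (100 mg/L), then express overnight at 20 to 25 °C. Record a methyl-TROSY HMQC on that pilot before committing a litre at a time.

For assignments, make the isolated PDZ with carbon-13 and nitrogen-15. It's close to the size you know and needs no deuterium. Transfer those assignments, and reserve half your D2O for methyl NOESY and small cultures of point mutants in the protease domain.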